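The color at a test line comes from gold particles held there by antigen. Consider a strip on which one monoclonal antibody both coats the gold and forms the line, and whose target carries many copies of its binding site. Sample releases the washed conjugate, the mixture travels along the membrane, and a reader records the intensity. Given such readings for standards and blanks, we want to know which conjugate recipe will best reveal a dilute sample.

Antigen produces signal only if it is both labeled and captured, and labeling happens first. Suppose detector covers a fraction f of the epitopes. Labeling rises with f, while the sites left for capture fall as 1 − f. As a rough illustration, signal follows f(1 − f), which climbs and then declines. Repeated viral epitopes can still be covered, and washing removes only unbound antibody.

At fixed antigen, f should grow with the nominal dose:

Antibody per strip = loading (µg/mL at OD 1) × OD × volume (mL), where OD is optical density.

Either loading or OD can therefore push signal past its peak. They are not interchangeable, because loading also affects stability, while OD sets available color and background.

It follows that we should fix volume and cross 0.5, 1, 1.5 and 2 times the minimum stabilizing loading with OD 0.5, 1, 2, 4, 6 and 8. Using duplicate weak positives and blanks, choose the strongest stable, clean condition.

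This mechanism is inferred, and laboratories' results conflict. Measure whether your strip peaks near OD 0.5 or rises until background limits it around 4–6.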